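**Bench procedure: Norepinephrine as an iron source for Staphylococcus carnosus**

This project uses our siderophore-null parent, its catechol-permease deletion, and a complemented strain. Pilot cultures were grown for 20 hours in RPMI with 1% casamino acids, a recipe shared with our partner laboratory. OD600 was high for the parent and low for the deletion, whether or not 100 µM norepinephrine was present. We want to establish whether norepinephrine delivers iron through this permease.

1. Withhold a negative verdict on norepinephrine. Catechol-like material in casamino acids may already satisfy the parent's iron needs, leaving no room for improvement.
2. Grow washed strains without norepinephrine, crossing presence or absence of casamino acids with presence or absence of 20 µM FeCl₃. Suspect such material if the supplement favors the parent, while iron or complementation rescues the deletion. How widely it occurs in commercial stocks is unknown.
3. Prefer RPMI alone, or with purified amino acids, because this removes the suspected source.
4. If the shared recipe is required, use one lot and titrate heat-inactivated horse serum, starting across 0.05–0.2%. Serum withholds iron. Choose a level that stops unaided parent growth but allows rescue by a catechol known to work. Norepinephrine at 50–200 µM has served in other staphylococci. Retitrate each new lot.
5. Accept either medium only when neither strain thrives unaided, excess iron restores both, and the known catechol restores just the parent. This shows that uptake is measurable.
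6. Subtract untreated from norepinephrine-treated OD after blanking. Credit the permease if deletion reduces this gain and complementation restores it.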